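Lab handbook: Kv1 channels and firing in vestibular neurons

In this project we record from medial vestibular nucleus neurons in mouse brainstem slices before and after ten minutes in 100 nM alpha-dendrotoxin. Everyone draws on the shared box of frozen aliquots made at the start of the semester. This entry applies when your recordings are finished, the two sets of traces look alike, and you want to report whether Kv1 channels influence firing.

1. Check when the stock was dissolved, because correctly frozen dendrotoxin may weaken within weeks.
2. Beyond about four weeks, repeat with fresh toxin or verify the batch on your rig, for example by seeing spontaneous inhibitory currents increase in Purkinje cells. Inactive toxin mimics unimportant channels. Trust this control over the age limit, which rests on thin evidence.
3. Inject steady current to restore control interspike voltage before comparing spikes. Threshold may drop only 1.5 to 4 mV, and depolarization can conceal that by inactivating sodium channels.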